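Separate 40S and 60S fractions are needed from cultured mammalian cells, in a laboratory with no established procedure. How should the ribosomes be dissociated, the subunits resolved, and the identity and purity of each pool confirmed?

Use puromycin and high salt to dissociate pelleted ribosomes, then separate the subunits on a sucrose gradient. Puromycin releases the nascent chains, allowing salt to split the ribosomes while leaving the subunits functional.

Start with about 100 to 200 million cells, omitting cycloheximide because it opposes puromycin. Lyse on ice in 20 mM HEPES pH 7.5, 100 mM KCl, 5 mM MgCl2, 1 mM DTT and 0.5% NP-40, with RNase and protease inhibitors. Clear at 20,000 g for 10 minutes, then pellet through 1 M sucrose in detergent-free buffer at about 100,000 g overnight at 4 °C.

Resuspend gently in the same buffer without sucrose or detergent, adjusting to 500 mM KCl, 2 to 3 mM MgCl2 and 1 mM puromycin. Incubate for 15 minutes on ice and 15 minutes at 37 °C, then clear briefly. Load 5 to 10 A260 units per 10 to 30% gradient made in the same high-salt buffer. In an SW41, try 36,000 rpm for 4.5 hours at 4 °C. Collect 0.4 mL fractions from the top while monitoring absorbance. The 40S peak comes first, followed by a 60S peak roughly twice its area. Pool only the peak centres, exchange into 100 mM KCl, 2.5 mM MgCl2, HEPES, DTT and 250 mM sucrose using 100 kDa concentrators, and snap-freeze aliquots.

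Extracted RNA gives the best purity check: 40S should contain 18S rRNA, and 60S should contain 28S, 5.8S and 5S. Also blot both pools for RPS6 and RPLP0. An 18S signal in the 60S pool usually reflects 40S dimers or residual 80S, and a second gradient with a lighter load generally removes it. If activity matters, confirm that the mixed pools reform 80S at 100 mM KCl and 5 to 10 mM magnesium.

For RNA or blotting alone, 25 mM EDTA with magnesium-free gradients is simpler, but it unfolds the subunits and can strip components, including RPS10, the 5S RNP and some RPLP0. In that case, identify the pools by 18S and 28S rRNA before trusting a protein marker.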